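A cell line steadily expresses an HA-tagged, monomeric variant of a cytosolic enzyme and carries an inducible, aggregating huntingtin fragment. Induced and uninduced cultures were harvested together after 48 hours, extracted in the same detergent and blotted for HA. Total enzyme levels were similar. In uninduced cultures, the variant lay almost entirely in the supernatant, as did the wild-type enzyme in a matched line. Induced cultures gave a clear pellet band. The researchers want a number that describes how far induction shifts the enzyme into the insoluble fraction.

A quick calculation would assign the whole pellet band to huntingtin, which is wrong whenever the partner also becomes insoluble unaided. We can see whether that matters here by following where the signal comes from.

First, extraction divides the enzyme into a pellet amount P and a supernatant amount S. Within the blot's linear range, each band is proportional to the amount loaded. Divide each signal by the fraction of that sample loaded to recover P and S on a common scale.

Second, harvesting more cells multiplies both amounts by the same factor. That factor cancels in the aggregation index, I = P/S. The insoluble share is then f = P/(P + S), which equals I/(1 + I).

Third, enzyme can reach the pellet by its own behavior or through the influence of the aggregating protein. The blot cannot distinguish these routes. The first must be judged from cultures with the same tag, cells, expression level, harvest time and detergent, but without the aggregating protein.

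Fourth, consider the size of that unaided share. For overexpressed SOD1 F50E/G51E it can rival that of a strongly aggregating disease mutant. Such a large background cannot safely be subtracted, because co-expression may change it. Here, however, the uninduced cultures contain the very same construct, and it is as soluble as wild type. The unaided share is negligible, so the usual reading holds.

Finally, calculate I and f for each induced culture and its uninduced companion. The shift is f(induced) minus f(uninduced), which here is nearly f(induced) itself. Report its mean and spread across independent inductions, together with the indices.

The researchers can therefore attribute essentially the whole pellet band to induction and proceed with their current assay. The number measures induced insolubility. Whether the enzyme and huntingtin lie within the same particles is a separate question.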